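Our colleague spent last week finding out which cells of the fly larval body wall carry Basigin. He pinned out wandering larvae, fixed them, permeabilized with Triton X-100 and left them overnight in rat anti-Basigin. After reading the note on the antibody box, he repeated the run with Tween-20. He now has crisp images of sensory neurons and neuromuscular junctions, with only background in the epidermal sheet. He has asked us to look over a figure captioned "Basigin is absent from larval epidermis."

In fillets fixed before the primary is added, this antibody can miss epidermal Basigin entirely while staining neurons and junctions well. Those bright structures are therefore misleading positive controls, and the caption is unsupported. Moving to Tween-20 was right for the rat antibody, but that change alone does not restore the epidermal signal.

The essential revision is to let the antibody bind before fixation. He should cover fresh, unfixed fillets with primary, initially 1:100 in detergent-free saline, for 15 minutes at room temperature. After three 3-minute PBS rinses, he should immediately fix for 18 minutes in 4% paraformaldehyde with gentle shaking. Blocking, anti-Coracle counterstaining and secondaries then follow in Tween-20 buffers, without Triton.

We would like to see fixed-first and no-primary fillets imaged alongside at the same settings. He should look for labeling at cell borders and along some dendrite segments, overlapping Coracle. Because antibodies can cluster proteins on living cells, he should check any pattern against a Basigin GFP protein trap. The new caption should not assert epitope masking, since the cause remains unknown.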